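A hasty reader, seeing the protease Alcalase cut a smaller share of bonds as plasma becomes more concentrated, would blame excess protein. Yet the trend disappears when small solutes are dialysed away. They accompany the protein and depress its measured cleavage. In general, a low response may come from a substance's companions, however naturally we attribute it to the substance itself.

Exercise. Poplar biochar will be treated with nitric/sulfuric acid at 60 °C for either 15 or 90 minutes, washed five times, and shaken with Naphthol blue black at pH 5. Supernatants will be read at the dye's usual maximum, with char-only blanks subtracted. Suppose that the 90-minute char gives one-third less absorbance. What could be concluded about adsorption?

Solution. The two liquids may differ in more than dye content, so equal amounts need not give equal signals. The dye corresponds to the plasma protein, and matter leaving the char to the small solutes. Any signal lost through their interaction would flatter the 90-minute char.

That treatment can leave even washed biochar shedding fragments, which apparently bind dye and red-shift its band about 35 nm. For an idealized band 80–100 nm wide at half height, this alone lowers the reading by 30–40%. Blanks cannot undo it, so better adsorption is not established.

Dialysis is no established remedy here. Compare full, blank-corrected spectra with a dye-only control, and check known dye additions to each char's solid-free leachate. Calculate percentages only if shape and response are unchanged. If the band moves, report the shift and leave that char unranked.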